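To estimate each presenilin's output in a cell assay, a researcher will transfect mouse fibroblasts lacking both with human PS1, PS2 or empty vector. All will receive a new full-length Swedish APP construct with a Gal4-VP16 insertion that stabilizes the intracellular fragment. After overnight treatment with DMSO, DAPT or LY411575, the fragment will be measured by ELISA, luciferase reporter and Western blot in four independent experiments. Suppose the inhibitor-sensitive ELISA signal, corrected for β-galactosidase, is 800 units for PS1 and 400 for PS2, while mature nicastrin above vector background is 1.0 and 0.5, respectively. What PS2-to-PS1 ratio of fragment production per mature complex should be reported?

The PS2-to-PS1 ratio should be reported as 1.0. PS1 yields 800/1.0 = 800 units per unit of mature nicastrin, and PS2 yields 400/0.5 = 800. The twofold difference in total output is therefore accounted for by PS2 cultures having half as many mature complexes.

The new construct could affect absolute fragment levels, particularly since its insertion stabilizes the fragment. However, both groups receive the same substrate and release essentially the same stabilized product, so that effect cancels in the ratio. Using the inhibitor-sensitive signal also excludes background unrelated to γ-secretase. The two presenilins thus show equal output per mature complex in this assay, with the confidence interval calculated from the four experiments.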